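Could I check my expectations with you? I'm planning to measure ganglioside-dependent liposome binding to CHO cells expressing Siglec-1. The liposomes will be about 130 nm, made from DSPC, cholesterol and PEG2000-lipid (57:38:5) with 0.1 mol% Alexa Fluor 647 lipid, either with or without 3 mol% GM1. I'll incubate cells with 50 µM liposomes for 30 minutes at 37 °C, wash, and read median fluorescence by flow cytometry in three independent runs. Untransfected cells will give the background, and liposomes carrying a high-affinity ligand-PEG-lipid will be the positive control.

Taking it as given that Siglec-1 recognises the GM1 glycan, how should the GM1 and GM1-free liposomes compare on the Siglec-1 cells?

Imagine that the positive control binds strongly, the untransfected cells are clean, and GM1 still shows nothing. The step those controls cannot see is whether Siglec-1 can reach the GM1 glycan. Your control ligand sits at the end of a PEG chain, whereas GM1 sits directly on the bilayer.

That difference is likely to matter here. At 5 mol%, PEG2000 chains are around the point of overlapping, forming a layer roughly 3 to 5 nm deep. The GM1 headgroup extends only about 1 to 2 nm, with its sialic acid on the inner galactose. Siglec-1 binds individual glycans weakly, so retaining a liposome through washing takes several simultaneous contacts, and each is penalised by having to push PEG aside. The receptor's length helps it clear the cell's glycocalyx, but does little to get it through the liposome's coat.

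Masking of Siglec-1 by the cell's own sialic acids is a smaller concern, since this long receptor is relatively resistant to it and generally remains available for binding.

I would therefore expect the GM1 liposomes to give little or no signal above the GM1-free ones, even though the glycan is recognised and the positive control works. That would be a false negative caused by the formulation. Titrate PEG-lipid down, for example through 5, 2 and 0.5 mol%, keeping GM1 at 3 mol% and making matched GM1-free liposomes at each level. Check their size for aggregation. GM1-dependent binding should emerge as PEG falls, and about 0.5 mol% is a sensible starting formulation.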